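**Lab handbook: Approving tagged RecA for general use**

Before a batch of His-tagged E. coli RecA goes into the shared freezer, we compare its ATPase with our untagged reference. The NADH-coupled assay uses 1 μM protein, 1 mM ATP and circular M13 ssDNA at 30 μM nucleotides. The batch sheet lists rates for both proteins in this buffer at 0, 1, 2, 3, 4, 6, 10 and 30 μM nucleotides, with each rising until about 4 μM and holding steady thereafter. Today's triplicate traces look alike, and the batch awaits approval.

These traces arise because regenerating each hydrolyzed ATP consumes one NADH, which lowers the absorbance at 340 nm. Their slopes therefore report turnover at the chosen DNA concentration.

A comparison at 30 nucleotides per protomer can mislead when the reference enzyme loses activity beyond a DNA optimum. Human RAD51 does this on long ssDNA, allowing a substantially slower variant to pass as normal, and it should be compared near 3 nucleotides per protomer. Our batch sheet covers that low range and shows a true plateau for both RecA preparations. The routine condition thus measures their full activity, and the standard procedure applies.

1. Use today's measurements at 30 μM nucleotides. On a plateau, small errors in dispensing DNA have little effect on the result.

2. Select the linear portion of each trace. An initial lag or late depletion of NADH would make the enzyme seem slower than it is.

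3. Subtract the slope of a protein-free blank, because NADH and ATP both break down slowly without RecA.

4. Divide the magnitude of the corrected slope, in absorbance per minute, by 0.00622 and by the path length in centimeters. This gives μM ATP per minute and makes readings from different instruments comparable.

5. Divide by the measured protomer concentration, nominally 1 μM, to obtain turnover. Quantify both stocks the same way, since any concentration error carries directly into the comparison.

6. Calculate the tagged-to-reference ratio and its uncertainty from the triplicates. Approve the batch if it meets the lab's usual tolerance, because agreement here reflects equivalent ATPase activity.

7. Record the conditions and label the batch as ATPase-tested, so that users know strand exchange was not part of the check.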